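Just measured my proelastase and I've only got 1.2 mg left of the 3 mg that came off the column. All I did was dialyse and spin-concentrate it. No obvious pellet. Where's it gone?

Most likely it's on the concentrator membrane, either adsorbed or as a thin film of aggregate. Rinse the membrane with 200 µL of buffer containing 0.3 M NaCl, leave it for 15 minutes, then pipette gently and measure the rinse.

Run that on a gel beside the filtrate, concentrate and any original pool. Intact protein in the filtrate means a leak or too large a cutoff, so reconcentrate it in a new 10 kDa device. Smaller bands suggest activation and self-digestion, so work cold and add 1 mM PMSF. If nothing turns up, suspect the dialysis tubing or a first reading inflated by imidazole or a mismatched blank.

Next time, measure after each step, use regenerated cellulose and mix between short spins. A desalting column can replace the dialysis.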